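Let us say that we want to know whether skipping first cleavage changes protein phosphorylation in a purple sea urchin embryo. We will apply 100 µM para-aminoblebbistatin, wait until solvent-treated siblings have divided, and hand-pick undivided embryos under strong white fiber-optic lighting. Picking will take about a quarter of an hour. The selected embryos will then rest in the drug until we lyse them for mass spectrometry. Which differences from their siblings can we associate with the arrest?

Before interpreting a single peptide, we must know that the embryos were still arrested when we lysed them. You might think that keeping the drug present guarantees it. However, five to seven minutes of intense white fiber-optic light starts these embryos constricting, and they can complete division. We could pick an undivided embryo and lyse a dividing one, destroying the evidence as we did so.

Nobody has established whether the light inactivates the inhibitor or the lamps act through heat. So we cover the stock and rehearse. One aliquot goes through the picking illumination while another stays dark, and we monitor both to keep their temperatures equal. With sibling cleavage confirmed, we score both at the intended harvest time. Deep furrows and divisions count as escape, whereas a slight waist does not.

If both escape, we revisit dose, dissolution and timing. If only the lit embryos escape, gentler lighting is worth trying, followed by another rehearsal. Until a picking procedure leaves both groups blocked, we make our lysates from unexposed culture and verify its arrest in aliquots that we discard.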